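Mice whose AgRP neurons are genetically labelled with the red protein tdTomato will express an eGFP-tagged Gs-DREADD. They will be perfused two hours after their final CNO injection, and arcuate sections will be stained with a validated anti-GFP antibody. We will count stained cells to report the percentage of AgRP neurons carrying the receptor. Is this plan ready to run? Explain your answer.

Faint native fluorescence is no obstacle, since the tag will be immunostained. The design does resemble those in which a signal needs an additional biological event, and so overlooks true positives. Colony counts, for example, underestimate fusion in some fungal mutants, probably because fused cells fail to grow. Likewise, c-fos can miss Gs activation in AgRP neurons, which is why that activation is verified with phosphorylated CREB.

Such errors require a cellular response standing between the property and its detection. Here the property is receptor expression, and the antibody binds the tagged receptor itself. The neuron need not respond to anything. The plan is ready: count double-labelled cells, divide by all labelled AgRP neurons, and report the percentage for each mouse.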